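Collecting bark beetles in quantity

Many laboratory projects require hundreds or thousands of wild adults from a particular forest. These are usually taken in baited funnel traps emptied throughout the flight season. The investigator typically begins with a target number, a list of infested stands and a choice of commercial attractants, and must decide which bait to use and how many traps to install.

Trap counts depend on how well a bait matches the local pheromone, and populations of one species can produce different blends. Even an established regional lure may consequently catch a small fraction of what is possible. For spruce beetle in New Brunswick, expect MCOL, seudenol and spruce terpenes without frontalin to yield several times, and sometimes around ten times, as much as the frontalin-based Atlantic lure.

1. Obtain published production profiles for the local population, or measure them. Design blends to match, and include one lacking the classic component. This step matters most, because no analysis can select a blend that was never deployed.
2. Add the commercial lures as references, and give every treatment the same host terpenes. To isolate one component's effect, include otherwise identical blends with and without it.
3. Arrange twelve-unit funnel traps in ten randomized complete blocks in mature, visibly infested stands. Leave at least 15 m between traps.
4. Sum each trap's catch by species and sex. When a collection is missing, exclude that date from the entire block so that all treatments have equal exposure.
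5. Fit the Poisson mixed model count ~ lure + (1 | block) and check for overdispersion, which can exaggerate significance. Test the lure term by likelihood ratio, then compare lures with Tukey-adjusted contrasts.
6. Inspect what else each bait attracts. Separate related beetles before any measuring or genotyping, and count predators such as Thanasimus dubius.
7. Divide the target count by catch per trap to estimate the traps required. Where both sexes are needed, use the scarcer one; spruce beetle catches may be about three-quarters male. Targets in the thousands may take extra traps or seasons.

The spruce beetle recommendation rests on limited evidence and should be retested elsewhere by these steps. It settles neither the best western blend nor optimal release rates, and it does not establish that frontalin is repellent.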